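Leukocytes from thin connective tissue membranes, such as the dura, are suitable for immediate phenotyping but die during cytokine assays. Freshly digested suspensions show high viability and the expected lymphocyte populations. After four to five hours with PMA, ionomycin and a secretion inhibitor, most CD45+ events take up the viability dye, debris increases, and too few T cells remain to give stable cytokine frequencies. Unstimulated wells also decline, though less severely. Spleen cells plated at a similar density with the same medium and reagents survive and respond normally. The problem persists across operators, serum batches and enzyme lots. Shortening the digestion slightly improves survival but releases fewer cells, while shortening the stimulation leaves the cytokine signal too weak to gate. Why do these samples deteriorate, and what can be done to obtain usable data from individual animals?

Most likely, digestion leaves the cells stressed but still able to exclude dye, and PMA/ionomycin pushes them into death. Dying stroma and residual enzyme probably add to this. A second possibility is NAD released during processing, which kills mouse resident T cells through ARTC2 and P2X7 once they are warmed.

For mouse dura, stimulate first and digest afterwards. Incubate each intact dura for four hours at 37°C in complete RPMI with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, which is usually gentler than monensin. Digest for 30 minutes at 37°C with 2.5 mg/mL collagenase D and 125 µg/mL DNase I, avoiding dispase. Keep brefeldin present because its block is reversible. Add back cells spun from the stimulation medium, filter, wash twice and stain.

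The size of the benefit is uncertain, so compare both orders on matched duras, checking cytokine signal and counting live T cells with beads. Other membranes need their own pilot.

If you must digest first, collect cold, use 1 mg/mL collagenase D and 50 µg/mL DNase I, and move released cells into cold serum-containing medium halfway through. Rest for one to two hours and lower ionomycin to 500 ng/mL. Adding 100,000 congenic splenocytes per round-bottom well reduces handling losses and provides an internal control.

If survival stays poor, test CD45 bead enrichment. Include digested spleen: death there implicates the digestion, whereas rescue by enrichment implicates tissue debris. If neither fits, try ARTC2-blocking nanobody about 30 minutes before harvest, or use cytokine reporter mice.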